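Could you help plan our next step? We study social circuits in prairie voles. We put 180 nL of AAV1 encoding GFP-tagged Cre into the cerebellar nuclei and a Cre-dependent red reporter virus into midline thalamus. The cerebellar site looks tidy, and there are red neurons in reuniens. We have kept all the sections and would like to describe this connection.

Rule out direct parabrachial infection before calling this connection cerebellar. Limited mouse evidence suggests that virus can escape a tidy site along the superior cerebellar peduncle and infect the surrounding parabrachial neurons, which project to reuniens.

Image nuclear GFP throughout the ipsilateral parabrachial nucleus, the injection core, and ventrolateral thalamus with unchanged settings. Faint, thalamus-like signal fits transsynaptic transfer, whereas core-like signal suggests infection. Set aside substantially infected voles, and repeat with less virus placed more dorsally. Claim the connection only after independent support, such as retrograde labeling of cerebellar neurons from reuniens.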